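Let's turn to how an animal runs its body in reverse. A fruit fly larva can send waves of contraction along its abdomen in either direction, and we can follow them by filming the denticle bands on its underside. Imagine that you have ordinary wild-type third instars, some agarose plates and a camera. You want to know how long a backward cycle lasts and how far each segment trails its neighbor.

Your first instinct is probably to press record and wait. But larvae spend less than one percent of their time backing up, usually for just a wave or two, and you cannot time a rhythm well from that. Prodding acts only for a moment, and anything you glue on may slide off the damp cuticle.

So you give the larva a collar. Take a single filament of dental floss, knot it around the thorax tightly enough to indent without cutting, and leave it in place. Now you get three to ten backward waves at a stretch, with your hands free. Keep the straight stretches, measure segment lengths, and take the period from A7's dominant frequency and the phases from each segment's coherence with A7.

Does the collar distort coordination? As far as anyone can tell from modest evidence, the abdominal phase lags are those the isolated nervous system produces. You will have to find the right tension by trial, though. And a collared larva cannot tell you about thoracic movement, natural reversal frequency or spontaneous speed.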